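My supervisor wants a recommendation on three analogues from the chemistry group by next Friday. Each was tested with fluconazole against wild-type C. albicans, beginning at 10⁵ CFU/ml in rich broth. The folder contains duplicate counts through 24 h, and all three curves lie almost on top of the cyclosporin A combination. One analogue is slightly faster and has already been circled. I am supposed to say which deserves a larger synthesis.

I can't endorse that circle yet. Overlapping first-day curves can end far apart, because survivors recover with some partners and stay suppressed with others. Cyclosporin itself can allow recovery, so even beating it late would be weak praise. That behaviour isn't widely tested, which is another reason to measure it myself.

If I inoculate on Monday, Thursday gives me the deciding 72 h sample. I'll repeat the combinations beside untreated, single-agent and fluconazole–brefeldin A controls, sampling at the start and every day, including from tubes that seem empty. Washed cells go onto drug-free plates, both diluted and as 100 µl neat.

Each analogue's score will be log₁₀ of Monday's count divided by Thursday's. From this inoculum, a fungicidal result means finishing at or below 100 CFU/ml. I'll note Tuesday's kill separately, along with any climb from the minimum that exceeds replicate noise.

If two finish below 10 CFU/ml, I'll report a tie and propose lower doses. I won't use speed to break it.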